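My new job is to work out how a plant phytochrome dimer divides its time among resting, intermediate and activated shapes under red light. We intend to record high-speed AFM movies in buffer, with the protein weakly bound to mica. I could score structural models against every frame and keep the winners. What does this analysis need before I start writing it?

It needs to allow for the dimer moving between scan lines, which puts several poses into one frame. With a simulated membrane protein complex, that motion makes static fitting lose more than half its exact-state accuracy. For phytochrome the loss is a risk, and my intermediates look most exposed.

Training a replacement means over a month of molecular dynamics and days of GPU work. I will therefore first score a few hundred known-state renderings, with and without jitter matched to our movies, and keep simple scoring if the intermediates stay distinct.

I expect them to blur together. Then I will cluster a simulated transition and render clean images alongside noisy ones with each line separately displaced. The displacement caps must span our distortion, as accuracy plunges well past them. One network will learn both state and clean image, with a loss of 100 × mean squared error + cross-entropy. Once it passes on held-out trajectories and real samples in two known states, I will tally its assignments and fit orientations to its denoised frames.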